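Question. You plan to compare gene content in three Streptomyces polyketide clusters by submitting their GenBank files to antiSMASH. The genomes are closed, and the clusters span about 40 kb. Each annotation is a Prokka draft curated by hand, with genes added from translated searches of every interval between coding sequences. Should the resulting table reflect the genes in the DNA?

Model answer. Contig breaks are the usual worry, but closed genomes have none.

The lists did begin with an automatic filter, and fixed rules can reject real but unusual cases. A purity cutoff, for example, discards root DNA extracts that would amplify perfectly well. Default Prokka drops coding sequences that overlap a predicted RNA, and antiSMASH inherits the loss, which is why unannotated DNA is normally the safer input.

For that to distort a table, however, the rejected gene must stay off the list. Here, curation covers every interval where one could lie and restores the genes found there. Expect a faithful table. Submit the curated files as planned, keep their gene names, and match genes by protein similarity and order.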